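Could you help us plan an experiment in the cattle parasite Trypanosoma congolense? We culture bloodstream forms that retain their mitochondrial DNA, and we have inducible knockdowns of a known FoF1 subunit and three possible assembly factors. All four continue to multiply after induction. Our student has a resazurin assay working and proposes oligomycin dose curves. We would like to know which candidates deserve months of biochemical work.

Add carboxyatractyloside before committing to that plan. In bloodstream T. brucei, the ATPase consumes ATP to sustain membrane potential and has ample reserve. Attacking it directly with oligomycin distinguishes depleted cells by only a factor of two or so. Blocking its supplier, the ADP/ATP carrier, can distinguish them by a factor of ten or more. Support is limited to structural subunits in that species, so you must establish whether it holds for yours.

First, test both inhibitors against your known subunit line and its parent, each induced and uninduced. Keep whichever gives the larger displacement relative to replicate variation. If neither separates them, go straight to biochemistry. Do not reject carboxyatractyloside for being weak: whole cells may need millimolar amounts, so confirm that you can dissolve and afford it.

Second, allow time for old complexes to disappear. Start with four days and refine that using immunoblots and cell counts. The assay needs growing cultures, so analyze any line that crashes early and directly.

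Third, place both induction conditions on the same plate, giving each its own no-drug controls. Use ten concentrations in threefold steps, with the highest taken from your pilot. This covers about four orders of magnitude and accommodates widely separated curves.

Fourth, read resazurin, fit the curves and calculate the uninduced EC50 over the induced EC50. Give a lower bound whenever the uninduced culture stays above half viability. Call hits against the spread of log ratios from parental replicates.

Finally, find out what caused each hit, because impaired transport or ATP supply could also sensitize cells. Look for reduced FoF1 monomers and dimers on blue native immunoblots, where free F1 accumulates if Fo is defective. Check carrier protein as well, and assay ATP-driven polarization in permeabilized cells with safranin O.

Assembly factors may give different shifts from your control, and the size of a shift does not tell you how much complex remains.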